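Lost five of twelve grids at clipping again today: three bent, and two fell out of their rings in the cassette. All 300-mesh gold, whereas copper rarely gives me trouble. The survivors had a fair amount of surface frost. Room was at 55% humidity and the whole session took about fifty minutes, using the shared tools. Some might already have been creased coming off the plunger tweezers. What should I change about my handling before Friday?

Your likeliest problem is that the soft gold is getting bent before or during seating, and a warped grid then stops the C-clip from holding. Before Friday, take a few spare gold grids through the plunger tweezers, box and clipping at room temperature, checking under a stereoscope after each step.

If they crease early, grip only the rim, check the tweezer tips and blot pad alignment, and center the grid in the box slot before releasing. During real freezing, solid ethane can glue the grid to the tips, so keep it fully liquid. If they bend at clipping, make sure each lies flat in the ring, hold the tool vertical and press once, gently. Check that each C-clip sits level at the tool's mouth, and try another tool if flat grids still fail. Flip every clipped grid under nitrogen to confirm that it holds.

The frost fits fifty minutes at 55% humidity. Clip in batches of four, about fifteen minutes each, with fresh nitrogen and a dry station. Wear a mask, cover the station between grids, and warm and dry tools fully before precooling them again. Use a drier room if you can.

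Freeze a few extras for Friday, plus copper backups if your sample tolerates them.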